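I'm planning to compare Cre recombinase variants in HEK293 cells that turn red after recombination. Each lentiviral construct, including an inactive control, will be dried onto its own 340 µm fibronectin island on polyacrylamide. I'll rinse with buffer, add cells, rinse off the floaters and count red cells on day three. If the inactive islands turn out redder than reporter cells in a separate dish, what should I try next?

Look first at the steps that send liquid across things only recently laid on a surface. Attachment that suffices during preparation may fail in a wash, and the resulting picture gets a biological explanation. Histologists meet this with porous aerogel implants: the slice can come off the slide during staining, leaving a hole that suggests the body absorbed it.

In your dish, whatever comes off has somewhere to land. Active vector, or loosely attached cells carrying it, may reach the control islands, though that explanation hasn't been tested. You would credit an inactive enzyme with activity and overrate weak variants.

With HEK293 cells on these arrays, washing before seeding and washing after attachment can each increase cross-contamination. Left undisturbed, the vector stays largely on its own island. So try removing both washes before redesigning the control. Pipette cells gently onto the dry array in complete medium, wait 30 minutes at room temperature, and incubate without changing anything. The repellent gel already confines growth. The evidence is qualitative, so run a rinsed dish alongside, with vector-free islands in both. If rinsing is responsible, those islands should be cleaner without it.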